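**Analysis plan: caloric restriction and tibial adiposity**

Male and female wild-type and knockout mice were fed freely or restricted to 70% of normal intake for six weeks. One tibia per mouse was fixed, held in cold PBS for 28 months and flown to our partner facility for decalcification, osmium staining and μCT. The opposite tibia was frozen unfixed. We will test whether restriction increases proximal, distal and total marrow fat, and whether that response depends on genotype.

Primary proximal and total results will use only tibiae with an intact cortex. Bones handled like ours can rupture proximally and lose enough marrow to conceal diet or genotype effects. Distal staining stays normal, and dividing by cavity volume leaves the bias in place. The evidence is limited and does not separate storage from flight, so we will check directly.

1. Before contouring, a blinded reader will examine every bone's cross-sections with the cortex visible. Rupture will mean a split wall with missing or escaping marrow, excluding vascular canals and sparse staining alone.
2. We will apply one threshold above and below the tibia-fibula junction, calculating fat as voxel count × voxel volume.
3. We will tabulate ruptures by group, sex and handling, then compare ruptured with intact bones by region within matching groups.
4. Undamaged distal regions will be retained if their values agree. We will report regional sample sizes and plot ruptured bones separately.
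5. Groups lacking intact bones will provide proximal and total lower bounds, with null results considered inconclusive.

Adipoq and Fabp4 qPCR in the frozen tibiae will provide an approximate independent check.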